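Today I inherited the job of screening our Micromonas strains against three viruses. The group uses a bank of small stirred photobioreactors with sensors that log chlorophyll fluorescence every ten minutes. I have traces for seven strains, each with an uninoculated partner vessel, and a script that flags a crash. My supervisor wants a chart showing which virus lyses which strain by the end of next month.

These traces are detailed, but they all describe cells in suspension. Frequent readings cannot tell me whether a strain would clear in soft agarose. In Ostreococcus, liquid can miss roughly half of the plate positives on less susceptible hosts, and occasionally plates miss a liquid positive. I can't use that as a correction for Micromonas, so I need both formats for every strain. Trying only the isolation host could falsely reassure me.

First, I'll split each starter culture between reactors and plates, using one lysate per virus and matching light and temperature.

Second, I'll embed exponentially growing cells in medium containing 0.15% agarose and add duplicate 3 µl spots. After seven days I'll record strong clearing, small or turbid clearing, or none. If a strain won't grow in agarose, I'll vary its dose in liquid and limit my claim to that format.

Third, I'll load the reactors with about 10^6 cells and 10^7 particles per ml and run them for about fifteen days. I'll divide each trace by its control and read all of it, since the script could overlook a slow decline or a dip followed by recovery.

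Fourth, I'll count particles in every vessel and compute ln(final concentration / initial concentration). Virus can accumulate without a crash. Any rise needs confirming by titration on the isolation host against a cell-free control.

Fifth, I'll repeat mismatched pairs with serial dilutions. Neat lysate might clear a patch without multiplying, while separate plaques at high dilution point to propagation. Any reference viruses get tested afresh too, because old scores may not hold.

Finally, my chart will have separate panels for plate lysis, liquid lysis and production. Repeatable mismatches will read "assay-dependent", and double negatives "no detected lysis". I won't claim to know why formats differ, since growth conditions, dose and ease of detection could all contribute.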